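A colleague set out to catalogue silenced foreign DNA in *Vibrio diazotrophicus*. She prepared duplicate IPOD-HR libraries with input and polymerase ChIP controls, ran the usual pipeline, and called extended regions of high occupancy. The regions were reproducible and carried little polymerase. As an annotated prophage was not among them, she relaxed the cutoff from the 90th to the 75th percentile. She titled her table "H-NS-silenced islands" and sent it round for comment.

The calls may be sound, but the title is unsupported because the search covered only one sign. A silencer can leave its DNA underrepresented at the interphase. In the related *V. cholerae*, AT-rich acquired segments overlapping H-NS frequently show broad depletion, while enriched segments are comparatively GC-rich and favour metabolic functions. Both kinds are silent, so low polymerase cannot tell her which she has. If the prophage lies in a trough, no relaxation of an enrichment cutoff will recover it.

She should view that prophage and any known silenced islands, then rerun the analysis symmetrically. With robust z-scores smoothed at 256 and 512 bp, a seed is a span of at least 1,024 bp whose median in the 512 bp track tops the 90th percentile of the 256 bp track. It grows while the median remains above threshold and ends at any zero crossing. Repeating this on scores multiplied by −1, with newly calculated percentiles, supplies the missing class.

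Each new call needs checking in the IPOD-versus-input track. Depletion that appears only after polymerase subtraction should be rejected, as strong transcription can produce it. Her requirements for reproducibility and low polymerase should apply to both classes, along with adequate unique input coverage. Poorly mapped repeats should be left unscored.

She should then compare each class with the remaining genome for AT content, mobile elements and any known binding, using permutations that retain domain lengths, before discarding anything on composition.

The revised table should present both classes as candidates. Even in *V. cholerae*, the explanation for depletion is unconfirmed and the H-NS evidence comes mainly from another strain. ChIP in her isolate would help, as would a deletion. In a mutant, she should assess transcript and polymerase gains within each original boundary, allowing for negative scores to rise and for some domains to stay silent.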